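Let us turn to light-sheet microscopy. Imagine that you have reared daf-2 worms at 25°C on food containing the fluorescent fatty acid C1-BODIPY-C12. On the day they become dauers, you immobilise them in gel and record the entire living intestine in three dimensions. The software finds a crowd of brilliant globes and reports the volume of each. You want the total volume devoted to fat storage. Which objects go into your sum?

Experience with late non-dauer larvae would tell you to leave out the brilliant ones as gut granules. Do that here and you throw away real fat stores, because in newly formed daf-2 dauers those globes are chiefly lipid droplets. Stage changes the answer, whichever microscope you use. So test at this very stage: record daf-2 animals that also carry glo-4, which removes gut granules, keeping age, labelling and illumination constant. If the globes are still there, include them. If they are gone, suspect granules and measure fat in fixed, stained animals.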